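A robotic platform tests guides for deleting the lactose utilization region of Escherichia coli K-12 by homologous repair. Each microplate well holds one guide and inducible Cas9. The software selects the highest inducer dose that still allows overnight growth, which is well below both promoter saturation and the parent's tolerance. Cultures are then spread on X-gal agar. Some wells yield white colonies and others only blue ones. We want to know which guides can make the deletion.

Starting from N cells, the number of recovered deletions is roughly N × S × p, where S is survival and p is the edited fraction of survivors. Overnight growth under induction is not required, yet demanding it caps Cas9 and may hold p near zero for weak guides. Stronger induction can raise p, while a short exposure keeps S usable.

Hence retest the blue-only guides for one generation at about five times the arresting dose, below the parent's limit, and plate without inducer. Five is only a starting estimate, so measure S and PCR-confirmed p at several doses.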